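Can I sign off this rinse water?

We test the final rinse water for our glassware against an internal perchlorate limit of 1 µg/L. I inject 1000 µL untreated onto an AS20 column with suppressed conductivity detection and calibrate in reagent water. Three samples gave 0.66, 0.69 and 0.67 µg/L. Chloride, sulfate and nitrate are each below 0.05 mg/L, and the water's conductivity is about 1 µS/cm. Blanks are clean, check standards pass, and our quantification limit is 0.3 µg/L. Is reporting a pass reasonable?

Your major anions are each below 0.05 mg/L, and the very low conductivity rules out any substantial carbonate load too. This sample is essentially the same as the water in your standards, so your calibration applies. Report about 0.67 µg/L with your usual uncertainty and sign it off.

A reading like yours would deserve suspicion in tap water. There, tens of mg/L of chloride and sulfate produce a large early peak, and perchlorate becomes distorted on its tail. With a big injection, a concentration near 1 µg/L can read 30–50% low against reagent-water standards. The shortfall increases with volume and at lower concentrations, so even a very repeatable pass can conceal an exceedance.

Your rinse water has too few ions to create that tail. You need neither cleanup cartridges nor a smaller loop, and borrowing a recovery correction would inflate a valid result.

The effect is not seen equally in all laboratories. If you later test mains water, check it by comparing a 1 µg/L spike in similar perchlorate-free water with an equal clean standard.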